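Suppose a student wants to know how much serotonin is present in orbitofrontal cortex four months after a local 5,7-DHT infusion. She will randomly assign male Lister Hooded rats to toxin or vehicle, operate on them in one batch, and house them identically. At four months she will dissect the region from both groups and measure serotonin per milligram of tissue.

Question 1. When can a late assay mislead someone about this kind of lesion?

It can mislead when it stands in for depletion during a much earlier behavioral test. Orbitofrontal serotonin is sharply reduced three weeks after local infusion, yet can resemble sham after three months. Such experiments need matched lesioned and sham rats sampled when the test starts.

Question 2. Does this student need that earlier sample?

She does not. Her question concerns the amount present at four months, which is exactly when she collects tissue. She is making no inference about earlier behavior or the starting size of the lesion. A value close to sham would answer her question just as a low value would.

Question 3. How should she analyze and report the measurements?

She should divide the lesioned group's orbitofrontal mean by the sham mean and multiply by 100. A confidence interval will show how large a deficit remains compatible with the data. She should proceed with her single collection and report serotonin at four months as a percentage of sham.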